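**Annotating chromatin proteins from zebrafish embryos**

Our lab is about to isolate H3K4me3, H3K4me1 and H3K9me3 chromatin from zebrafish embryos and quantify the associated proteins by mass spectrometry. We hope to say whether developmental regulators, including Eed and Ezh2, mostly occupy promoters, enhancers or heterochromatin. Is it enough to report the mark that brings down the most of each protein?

**Best answer**

Eed and Ezh2 stand out as PRC2 components. In mouse embryonic stem cells, that promoter-bound complex tips slightly toward H3K4me1, so your rule mislabels it as enhancer-bound. Zebrafish may or may not behave likewise, which makes it worth checking.

Note which hits are Polycomb proteins and compute everyone's H3K4me3/H3K4me1 ratio per replicate. Provided known promoter and enhancer binders separate, accept a clear H3K4me3 preference for PRC2. If it is nearly level or leans toward H3K4me1, assign it from stage-matched ChIP-seq. Report unchecked PRC2 enhancer calls and any unresolved near ties as ambiguous.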